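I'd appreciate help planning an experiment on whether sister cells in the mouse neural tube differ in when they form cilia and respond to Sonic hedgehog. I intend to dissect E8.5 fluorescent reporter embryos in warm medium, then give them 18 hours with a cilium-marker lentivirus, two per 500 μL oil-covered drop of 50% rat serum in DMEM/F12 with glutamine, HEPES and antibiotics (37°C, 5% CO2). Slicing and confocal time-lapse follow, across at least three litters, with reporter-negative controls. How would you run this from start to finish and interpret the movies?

Let's sketch the timeline from E8.5, when the neural folds are still closing, to roughly E9.25, when we slice. Could that time outside the uterus distort patterning? Embryos this small generally develop well for 18 hours in 50% rat serum, and their own notochord continues to supply Sonic hedgehog. Culture would have to disrupt ventral patterning or division to mislead us, whereas a slight delay is more likely and affects both sisters. We can check somite gain, heartbeat and Olig2 and Nkx2.2 domains against stage-matched uncultured embryos.

We also need to distinguish reporter timing from signalling timing. Fluorescent protein takes roughly tens of minutes to hours to accumulate, which obscures tiny differences, but sisters share that lag, so sustained differences remain informative.

In practice, we combine sparse red lineage labelling with a Hedgehog readout, such as a Gli reporter or the downstream marker Olig2-GFP, and use a distinguishable cilium marker. We dissect warm, open the membranes enough for virus to reach the neural folds, and culture in pre-equilibrated drops for 18 hours. We then wash healthy embryos, slice at a consistent axial level, and gently immobilise the slices on glass-bottomed dishes at 37°C with 5% CO2. We collect low-power stacks about every ten minutes for as long as the tissue stays healthy and divides, aiming for 12 hours or more, and set background with the reporter-negative controls.

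We score only sisters seen to arise from one mitosis, away from cut surfaces, recording cilium appearance and reporter rise for each. Gaps of several frames between two visible cilia indicate asynchronous ciliation, while a missing cilium is unscorable. If the earlier-ciliated sister consistently responds first, we have evidence linking cilium timing to response, though not causation. If sisters respond together despite different cilium timing, the head start has no effect that this reporter can resolve. The plan should work on that basis.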